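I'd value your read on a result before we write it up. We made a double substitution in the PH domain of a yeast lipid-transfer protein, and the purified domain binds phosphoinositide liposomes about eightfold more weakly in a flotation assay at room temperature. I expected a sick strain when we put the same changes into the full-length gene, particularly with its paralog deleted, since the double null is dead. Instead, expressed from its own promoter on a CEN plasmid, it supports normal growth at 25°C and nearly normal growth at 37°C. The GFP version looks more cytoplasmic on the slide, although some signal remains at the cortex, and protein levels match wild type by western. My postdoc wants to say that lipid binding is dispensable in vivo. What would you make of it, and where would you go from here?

My best bet is that the mutant still binds well enough to do its job. Eightfold weaker binding can be ample if the protein is in excess or has a second membrane contact, and the residual cortical signal fits that. For now, I'd write that wild-type affinity promotes cortical localization but is not required for growth at 25 or 37°C, with intermediate temperatures untested.

I'd do these next, all without the paralog:

1. Test a PH deletion and a pocket mutant that folds but has no detectable binding. Shuffle out a wild-type URA3 plasmid on 5-FOA and check protein levels. This tests your postdoc's claim most directly.
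2. Integrate the double mutant, then lower its expression alongside wild type. CEN plasmids can reach several copies, and spare protein can hide a defect.
3. Compare dilution spots of your current strain and each new mutant with wild type at 25, 30, 35, 37 and 38°C. A PH-domain mutant can fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2 enough to offset weak binding. That may not apply to your protein, but it costs one plate to check.
4. If the stronger mutants fail, swap in an unrelated domain with similar lipid specificity. Rescue would argue that membrane targeting is the essential contribution.
5. If they grow and remain cortical, look for a second anchor and mutate both together.

Repeat the flotation at 25 and 37°C with a phosphoinositide titration, too, since the difference may depend on conditions.

If the binding-dead allele grows normally at native levels across the temperature series, your postdoc can call PH-domain lipid binding dispensable for growth. Keep that qualifier, because the transfer domain also binds lipid.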